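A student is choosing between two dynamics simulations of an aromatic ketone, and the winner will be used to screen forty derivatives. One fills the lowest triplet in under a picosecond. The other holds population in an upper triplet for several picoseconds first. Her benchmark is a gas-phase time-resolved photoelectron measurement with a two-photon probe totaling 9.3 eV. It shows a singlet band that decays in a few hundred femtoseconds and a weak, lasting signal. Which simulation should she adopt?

A hasty comparison would equate singlet decay with arrival in the lowest triplet, favor the fast simulation, and risk carrying that error into forty predictions.

**Question 1. Why might the spectra fit either simulation?**

Ionization tends to remove the excited electron while leaving the hole where it was. An upper triplet with a hole in a deep orbital therefore ionizes mainly to a high cation state. If the probe cannot reach that state, the triplet can hold population for picoseconds and give almost no signal. Its absence does not show that it empties quickly.

**Question 2. How can she tell whether this is a risk?**

She should calculate every state's dominant configuration, treating triplets separately. Any triplet without a low-lying singlet counterpart needs particular attention, because seeing the singlets does not prove it is detectable. She then removes the excited electron to identify each correlated cation state and estimates the electron's kinetic energy:

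eKE ≈ 9.3 eV − [E(correlated cation) − E(excited state)].

Both energies belong at the excited state's geometry. Negative or marginal values mark possible blind spots. If all values are comfortably positive, fast decay or overlapping bands are better explanations.

**Question 3. What should decide the choice if a state is flagged?**

The estimate alone proves nothing about population, and finer delays cannot help. She should use an extreme-ultraviolet probe and inspect high binding energies. Before that, she can record broadband transient absorption in an alkane at the same pump wavelength, with magic-angle polarization, solvent subtraction and chirp correction. Both experiments need good few-picosecond coverage.

She should fit separate spectral regions to sequential kinetics convolved with the instrument response, seek matching decays and rises, and check product bands against calculated absorptions. An accumulating intermediate would favor the slower simulation. Since cooling can mimic transfer and solvents alter lifetimes, she needs a second solvent and gas-phase corroboration before ranking the simulations quantitatively.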